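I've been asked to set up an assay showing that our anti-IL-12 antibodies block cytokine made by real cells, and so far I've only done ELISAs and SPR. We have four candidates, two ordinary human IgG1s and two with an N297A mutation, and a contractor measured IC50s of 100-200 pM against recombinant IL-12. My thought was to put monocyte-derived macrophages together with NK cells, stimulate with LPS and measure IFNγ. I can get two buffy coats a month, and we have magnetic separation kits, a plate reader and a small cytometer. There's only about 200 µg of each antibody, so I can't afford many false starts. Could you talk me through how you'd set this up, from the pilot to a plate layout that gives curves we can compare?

I'd make macrophage supernatant first, then test neutralization on NK cells separately. One frozen pool gives every antibody the same IL-12 dose and reduces Fc receptor effects that could skew your IgG1 versus N297A comparison.

1. Isolate CD14 monocytes and negatively selected NK cells, freezing the NK cells and spare PBMCs. Grow the monocytes for six days in 50 ng/mL GM-CSF, since M-CSF macrophages make little IL-12.

2. Pilot the stimulation, because LPS alone is usually weak. Prime overnight with 20 ng/mL IFNγ, wash thoroughly, then compare 100 ng/mL LPS with and without 2 µg/mL R848 for 24 hours. Measure IL-12p70 by ELISA and freeze the best supernatant in aliquots.

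3. Titrate that supernatant on 50,000 rested NK cells per well with 5 ng/mL IL-18, alongside recombinant IL-12. Measure IFNγ at 24 hours and choose a dilution giving 50 to 80% of maximum. Before using your candidates, confirm at least a fivefold window and strong inhibition by a commercial neutralizing antibody.

4. Give each candidate two rows, with ten threefold dilutions from 20 nM in columns 1 to 10. Use columns 11 and 12 for no antibody, saturating reference antibody, both matched isotypes, NK cells with IL-18 and TLR agonists only, and supernatant without cells to reveal IFNγ carryover. Preincubate antibody and supernatant for an hour. At 200 µL per well, each run takes under 5 µg per candidate.

5. Fit four-parameter curves and compare IC50 and maximum inhibition within each of three NK donors, rotating row positions. Any p40 binders may look weaker than the contractor found, because macrophages release excess free p40.

If IL-12 yields are poor, switch to monocyte-derived dendritic cells made with GM-CSF and IL-4. If NK variability is the problem, use an IL-12 reporter line. Should you need direct co-culture evidence, confirm the best candidates with autologous macrophages and NK cells at 1:1, keeping both isotype controls.

For that co-culture, use ten fourfold dilutions from 200 nM (about 20 µg per candidate), since cytokine secreted beside responders appears harder to neutralize than premixed cytokine. Ordinary IgG1s can compensate by anchoring to macrophage CD64 and may stay near their supernatant IC50s, while the N297A IC50s could rise roughly tenfold. This is uncertain for IL-12, so compare each antibody with its own supernatant value before ranking them.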